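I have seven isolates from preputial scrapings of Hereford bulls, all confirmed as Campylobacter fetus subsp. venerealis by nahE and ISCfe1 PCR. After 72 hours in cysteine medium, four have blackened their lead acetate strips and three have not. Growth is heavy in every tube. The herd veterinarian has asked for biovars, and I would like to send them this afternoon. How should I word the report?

Report the infection today, with four isolates as intermedius and three as biovar pending. Around a fifth of intermedius isolates still look negative at 72 hours, and heavy growth does not rule that out, so you cannot yet call those three biovar venerealis. Keep them sealed and microaerobic at 37 °C, alongside an uninoculated control, until day five, when most slow producers will have appeared. Any blackening means intermedius. Test whatever remains white by L-cysteine transporter PCR, and let that decide: 714 bp indicates intermedius and 310 bp indicates venerealis.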